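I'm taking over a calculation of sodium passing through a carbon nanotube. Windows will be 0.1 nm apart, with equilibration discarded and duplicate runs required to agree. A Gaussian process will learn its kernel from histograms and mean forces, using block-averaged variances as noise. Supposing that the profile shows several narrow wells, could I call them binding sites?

Most people would worry about convergence, but the required agreement between duplicates addresses that.

What bothers me is treating an assumption as exact. When it fails, a fit books the discrepancy under something it can vary. Dengue prevalence estimates that assume cases and non-cases each have the same blood profiles everywhere probably turn site differences into extra disease.

My assumption is that sampling explains all scatter. Kernel mismatch could then be booked as a short length scale, manufacturing wells, even in both duplicates. The length scale can collapse for peptides in membranes, though false wells in my nanotube are only a suspicion.

I couldn't claim sites yet. The noise must cover mismatch too, so I'll infer two variances, one for histogram values and one for forces, together with length scale and amplitude. The priors must allow noise well above my block estimates. Real wells should survive that refit and also appear in a well-sampled weighted histogram profile.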